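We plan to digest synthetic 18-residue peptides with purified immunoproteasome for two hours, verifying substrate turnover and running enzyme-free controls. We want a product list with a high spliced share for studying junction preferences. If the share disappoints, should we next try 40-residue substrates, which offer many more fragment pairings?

Inactive enzyme would be the usual suspect, but your turnover check covers that. I am more concerned that you would be changing something that feeds the bottom of a ratio. Whatever swells a denominator lowers the score, even if the process of interest is unchanged. Evolving populations, for instance, seem to share a smaller fraction of their mutated genes when fleeting, private mutations pad the total.

Your padding would be substrate interior. With constitutive proteasome, about half of the products keeping an original end are spliced, against roughly 13% of internal ones, probably because end fragments need only one cut. Longer substrates add no ends, so I suspect that your share would fall further, even as the spliced count rose.

Try the longer peptides, but judge them by their yield of internal spliced products, which are the ones to use for junction preferences. Score terminal and internal products separately at both lengths. If immunoproteasome behaves similarly, each class should keep its share while terminal products become proportionally rarer. Digested synthesis impurities can also mimic splicing and escape your controls, so exclude junctions found in faulty precursors and confirm key products with independently synthesized substrate.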